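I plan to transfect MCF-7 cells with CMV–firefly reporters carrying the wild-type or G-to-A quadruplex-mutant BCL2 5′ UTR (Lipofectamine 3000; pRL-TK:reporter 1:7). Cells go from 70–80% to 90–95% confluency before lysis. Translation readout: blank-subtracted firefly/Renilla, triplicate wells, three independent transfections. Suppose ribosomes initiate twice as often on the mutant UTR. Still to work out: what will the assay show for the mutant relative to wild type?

Firefly output reflects the amount of mRNA as well as translation per message, and Renilla, on its own plasmid, corrects for delivery and cell number but not for reporter transcript levels. Could the mutations shift those levels enough to hide or exaggerate the effect? Cancelling a doubling would require the mutant mRNA to be halved. Both constructs share the CMV promoter, backbone, coding sequence and polyadenylation signal, and differ by only a few bases in the UTR. A modest change in abundance is possible, but nothing here points to one that large, so I expect similar mRNA levels.

Initiation normally limits translation, and both plasmids make the same enzyme with the same turnover. Twice the initiation should therefore give about twice the firefly activity. Renilla should be similar in both sets of wells, which share the 1:7 plasmid ratio and the same growth towards confluency.

**The mutant's firefly/Renilla ratio should be about twice that of the wild type.** I will average the triplicates, divide mutant by wild type within each transfection, and analyse the three log ratios as n = 3. With ordinary scatter, individual transfections might give roughly 1.6 to 2.5, centred near 2.0 with wild type set to 1. Put the other way round, the intact quadruplex will appear to repress the reporter by about 50%.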